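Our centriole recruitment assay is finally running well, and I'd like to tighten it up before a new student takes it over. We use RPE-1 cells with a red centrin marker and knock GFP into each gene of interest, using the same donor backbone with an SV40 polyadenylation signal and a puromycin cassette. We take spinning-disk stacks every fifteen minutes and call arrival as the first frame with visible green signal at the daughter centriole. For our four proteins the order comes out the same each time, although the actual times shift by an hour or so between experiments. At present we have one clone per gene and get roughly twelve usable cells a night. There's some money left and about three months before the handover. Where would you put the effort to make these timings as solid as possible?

I'd put most of the effort into how you call arrival, then into checking that the tagged alleles behave normally. The first visible frame depends on brightness, so an abundant protein can appear to arrive before a scarce one, reproducibly, even when they load together.

Start with your existing movies. Measure background-subtracted GFP in a fixed volume around the centrin spot, normalise each trace to its plateau, and report the fitted half-maximal time and rise duration. Where mother and daughter aren't resolved, measure the increase over the pair's earlier baseline. Align each cell to its own landmark, such as the preceding anaphase or, better, the onset of far-red PCNA foci, which removes variation in G1 length. Together with fixed laser power and stable stage temperature, this may eliminate much of the hour's shift.

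Spend the money on two or three independent clones per gene, starting now because they will take six to eight weeks. If your tags are C-terminal, the SV40 signal replaces the native 3' UTR, which can alter protein abundance and its timing through the cycle. Sharing a backbone doesn't cancel this, since each gene loses different regulation. I'd use a cassette-free donor that preserves the UTR, beginning with the two proteins closest in time. Sequence the junctions, establish zygosity, and check protein levels and centriole numbers. If retagging stalls, compare your clones with parental cells by antibody staining, staged with EdU. Agreement would justify keeping the present lines.

Twelve cells a night is workable. Aim for at least three nights per clone, image lines side by side in a multiwell dish with a common reference clone, and treat nights as replicates. Use five-minute intervals only for proteins arriving within a frame or two of each other, after checking that the extra light doesn't delay division.

Keep the last fortnight for the student to run the assay blind from frozen stocks, using only your protocol and script.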